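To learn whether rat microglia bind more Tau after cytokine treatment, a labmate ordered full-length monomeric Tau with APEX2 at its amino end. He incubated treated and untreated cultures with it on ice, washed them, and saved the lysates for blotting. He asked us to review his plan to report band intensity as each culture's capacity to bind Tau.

Blank lanes would be reported as cells that cannot bind Tau, when the probe may be responsible. Amino-terminal APEX2 can abolish binding even with the heparin-binding repeats present, apparently by covering a binding region at that end. He should obtain the carboxy-terminal fusion and first titrate both versions and free APEX2 on a cell line, at matched doses around 200 nM. The version to use is the one whose signal, minus free APEX2, rises with dose. The evidence comes from a single cell line, so he should confirm binding on microglia too.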